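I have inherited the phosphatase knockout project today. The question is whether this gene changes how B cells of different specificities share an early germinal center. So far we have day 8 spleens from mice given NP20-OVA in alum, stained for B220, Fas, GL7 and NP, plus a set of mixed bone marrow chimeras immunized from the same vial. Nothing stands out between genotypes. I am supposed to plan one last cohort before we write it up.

First I must lower the hapten density. At about 17 or more NP per OVA, NP binders dominate so completely that a competition phenotype can disappear, and our chimeras share that weakness. I will pilot conjugates near NP3 and NP9 in wild-type mice, looking for one where OVA leads and one where NP leads, with both populations measurable. Then I will stain for both specificities and compare each mouse's ratio of normally dominant to subdominant cells between genotypes. If the phosphatase restrains dominance, knockouts should lean further toward OVA with NP3 and toward NP with NP9.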